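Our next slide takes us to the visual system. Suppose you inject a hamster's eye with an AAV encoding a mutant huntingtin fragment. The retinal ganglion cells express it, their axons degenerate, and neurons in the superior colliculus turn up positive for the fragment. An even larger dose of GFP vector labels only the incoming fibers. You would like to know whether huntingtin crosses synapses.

Say yes now, and you may be counting cells that made huntingtin themselves. Dying terminals can plausibly spill vector, which then transduces their neighbors. GFP left its axons healthy, so that control, whatever its dose, gives you no reason to prefer protein transfer. Put the GFP vector in together with the damaging one, matching capsid, promoter, timing and total particles to GFP alone. If collicular neurons now turn green, suspect escaped vector. The evidence is indirect, so check those neurons for transgene RNA. Until then, report both explanations as open.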